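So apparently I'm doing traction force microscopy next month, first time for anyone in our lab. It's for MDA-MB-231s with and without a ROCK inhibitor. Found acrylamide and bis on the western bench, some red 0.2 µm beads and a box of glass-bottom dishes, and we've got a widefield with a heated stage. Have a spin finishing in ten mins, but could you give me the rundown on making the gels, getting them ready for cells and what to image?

Make collagen-coated gels of about 5 kPa, and image the beads before and after removing the cells. You'll also need APS, TEMED, bind-silane, sulfo-SANPAH, collagen I and a UV lamp.

1. Treat the dish glass with bind-silane, rinse and dry.
2. Mix 125 µL of 40% acrylamide, 75 µL of 2% bis, 10 µL of sonicated beads and 785 µL of water. Wear gloves, as acrylamide is neurotoxic. Degas, then add 5 µL of 10% APS and 1 µL of TEMED.
3. Cover 20 µL with an 18 mm coverslip and invert for 30 minutes so beads settle towards the surface. Uncover under PBS and wash overnight.
4. UV-activate with 0.5 mg/mL fresh sulfo-SANPAH for about ten minutes at 365 nm. Rinse, then add 0.1 mg/mL collagen overnight at 4°C.
5. Rinse, seed about 2,000 cells/cm² and leave overnight.
6. Image isolated cells and the top beads at 40x, using HEPES if there's no CO2. Repeat after 30 to 60 minutes with 10 µM Y-27632 or vehicle.
7. Add SDS to 0.5% without nudging the dish, then take the relaxed reference images.

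Fiji's PIV and FTTC plugins will give you tractions. Do a practice dish first, warming the stage for an hour to limit drift, and go softer if the beads barely move.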